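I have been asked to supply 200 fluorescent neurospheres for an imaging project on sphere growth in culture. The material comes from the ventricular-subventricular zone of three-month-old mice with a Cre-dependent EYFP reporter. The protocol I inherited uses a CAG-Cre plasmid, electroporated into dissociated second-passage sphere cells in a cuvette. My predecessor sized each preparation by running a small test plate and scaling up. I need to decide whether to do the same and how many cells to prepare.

Adult tissue, electroporation and labeled spheres make me pause, because that combination can fail. It fails when plasmid is delivered from the lateral ventricle of a living adult mouse. That route mostly labels the ependymal layer and essentially misses the cells that found spheres, even with a GFAP promoter and weeks of waiting. To label that lineage in the animal, I would need tamoxifen and GFAP-CreERT2 reporter mice.

Here, though, the pulses go through a cuvette of dissociated sphere cells. No ventricular surface determines which cells meet the DNA, and the suspension already contains the lineage I want. The question also concerns only growth in culture. Direct transfection suits it, so I will keep the protocol and scale up as usual.

First, I will make a single-cell suspension, count viable cells and electroporate a small batch. A batch pulsed without DNA will show background fluorescence, and an unpulsed batch will show how much growth the procedure costs.

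Second, I will plate all three at the same low density to limit aggregation, having chosen a minimum sphere diameter in advance.

Third, after a week or so, I will count full-sized spheres and calculate p, the fraction expressing EYFP. I will also calculate y, the number of full-sized spheres per cell put into the cuvette, which takes account of cells killed by the pulses.

Fourth, I will passage some fluorescent spheres as a routine check of self-renewal. Recombination is permanent, so their descendants should stay labeled as the plasmid is diluted.

Finally, I will prepare 200 divided by (p × y) cells, plus a margin for handling losses, keeping the cell concentration, DNA amount per cuvette and pulse settings unchanged. There is no reason to bring in another mouse line. I can start the test plate at the next split.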